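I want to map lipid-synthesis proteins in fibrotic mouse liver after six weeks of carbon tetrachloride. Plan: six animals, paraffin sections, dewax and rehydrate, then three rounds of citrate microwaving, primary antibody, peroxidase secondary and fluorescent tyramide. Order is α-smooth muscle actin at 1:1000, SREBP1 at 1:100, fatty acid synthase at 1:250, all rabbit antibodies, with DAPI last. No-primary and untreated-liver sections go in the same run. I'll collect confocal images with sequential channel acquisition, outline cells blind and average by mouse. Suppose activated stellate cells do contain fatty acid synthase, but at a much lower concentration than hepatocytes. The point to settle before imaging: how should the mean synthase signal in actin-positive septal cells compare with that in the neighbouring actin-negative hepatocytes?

If this experiment gave you a wrong answer with clean controls, I would first suspect antibody carryover. All three primaries are rabbit, so any actin antibody surviving the stripping could recruit the later secondary and deposit synthase-channel tyramide in exactly the cells you are scoring. A section with no primaries cannot reveal that, and untreated liver has few activated stellate cells.

To reverse your comparison, however, the residue would have to rival the true signal from an abundant hepatocyte enzyme. Citrate microwaving generally removes antibodies and inactivates peroxidase well while leaving the covalently bound dye. Your actin antibody is also fairly dilute and goes through two such treatments before synthase detection. SREBP1 antibody gets only one, but it should not selectively mark septal cells. A small added signal is possible, whereas a reversal is unlikely. One fibrotic section taken through every round with only the synthase primary omitted would measure it, along with autofluorescence from ceroid-laden septal macrophages.

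The other concern is compression of the difference. Stellate cells are thin, so their outlines can include light and tyramide from adjacent hepatocyte cytoplasm, and strong amplification can saturate the hepatocyte signal. Mixing pulls the septal value towards the hepatocyte value but cannot push it above, and saturation would have to be severe to erase a large difference. Thin optical sections, conservative outlines and a short tyramide incubation should keep both modest.

You should expect the mean synthase signal to be clearly lower in actin-positive septal cells than in neighbouring hepatocytes, with the septa appearing as dim bands through brighter parenchyma. The intensity ratio will not be an exact concentration ratio, and you should check the faint septal signal against the omission section before attributing it to stellate cell synthase.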